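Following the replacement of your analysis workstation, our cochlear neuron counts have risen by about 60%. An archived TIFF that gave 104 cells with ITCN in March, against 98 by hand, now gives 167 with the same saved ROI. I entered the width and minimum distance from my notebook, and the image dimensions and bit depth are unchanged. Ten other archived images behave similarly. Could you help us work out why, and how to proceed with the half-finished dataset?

Our best bet is a different ITCN version. UC Santa Barbara's has a threshold field, while the ImageJ website's apparently lacks one and runs at 0.0, probably accepting weak peaks as cells. Please test these individually on the March image:

1. If the field is missing, install the Santa Barbara version. Restore your threshold or, if unrecorded, start at 0.1 and adjust until you get about 104.
2. Check "Detect Dark Peaks", then try the old ImageJ and ITCN versions.
3. Check for a missing preprocessing step, especially smoothing, if cells carry multiple markers.

Confirm any fix on the other ten images without retuning. If their counts match, keep your earlier results and rerun everything analysed since the replacement. Otherwise, validate new settings against hand counts and rerun the whole dataset with your saved ROIs. Record the plug-in's source and threshold. Only if rerunning is impossible, scale the inflated counts by your own ratio of hand to automated counts for each turn. This gives only rough means, as false detections vary between images.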